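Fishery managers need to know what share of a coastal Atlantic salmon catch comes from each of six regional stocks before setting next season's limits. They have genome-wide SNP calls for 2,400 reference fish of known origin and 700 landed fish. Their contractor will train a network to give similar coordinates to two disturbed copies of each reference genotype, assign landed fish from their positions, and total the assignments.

**1. What is the usual way to disturb the copies, and why could it distort the catch shares?**

The usual choice is to mark random calls as missing, which on its own generalizes poorly. Expect possibly several times as many wrong assignments as with allele flipping, with no rescue from heavier masking. Fish wrongly assigned from a large stock can then swamp the estimate for a small one. One untested explanation is that masking preserves exact individual signatures, whereas unflagged flips force tolerance of the differences found between relatives.

**2. What procedure should produce the estimates?**

Make flipping the main disturbance, even at rates no biological process would produce. Give every copy in every batch its own flip rate and mask rate, each uniform on 0 to 0.99. A flipped 0 or 2 becomes 1, while a flipped 1 becomes 0 or 2 with equal odds. Apply the mask next, and one-hot encode the three genotypes plus missing.

Pass this through two convolutional and three dense layers to a unit vector in three dimensions. Take paired copies a and p, with each other fish as n. Remove the centroid (a+p+2n)/4 from all three, divide by their greatest remaining length, and train on log(1 + Σₙ[exp(a·n − a·p) − exp(−2)]).

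Embed the undisturbed records and inspect an equal-area map. Assign each landed fish by its three nearest references, then divide each stock's count by 700.

**3. What must be verified before limits are set?**

The benefit rests on limited evidence and may differ for closely related stocks. Try all nine combinations of maximum rates 0, 0.5 and 0.99 with several seeds, regarding held-out accuracies within about a point as tied. Check that known mixtures of withheld fish return the right shares. Finally, remove a common 20% of markers from groups of withheld fish and make sure those groups do not gather together.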